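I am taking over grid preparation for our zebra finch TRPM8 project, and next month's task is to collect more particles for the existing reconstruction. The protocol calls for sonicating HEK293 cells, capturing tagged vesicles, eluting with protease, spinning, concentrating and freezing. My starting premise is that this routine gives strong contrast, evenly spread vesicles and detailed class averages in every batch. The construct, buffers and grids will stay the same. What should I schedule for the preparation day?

I should consider whether the day needs a chromatography slot. Avian TRPM8 vesicles frozen after affinity capture alone can have poor signal-to-noise, and collecting the void peak from a size exclusion column greatly improves such samples. If I were starting with no knowledge of how the grids behave, I would include that step by default.

Here, though, contrast, distribution and class averages are already good from batch to batch. Those are the very things I would use to judge whether a column was needed, and I am changing nothing upstream. An extra run would take time and lose some vesicles with no imaging problem to correct. I also see no reason to split a batch for a comparison.

I will book the sonicator, the cold centrifuge and the plunge freezer for the same day. The spin and final concentration remain part of the routine, and I will screen the grids in the normal way before collection. I will follow the existing protocol as written.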